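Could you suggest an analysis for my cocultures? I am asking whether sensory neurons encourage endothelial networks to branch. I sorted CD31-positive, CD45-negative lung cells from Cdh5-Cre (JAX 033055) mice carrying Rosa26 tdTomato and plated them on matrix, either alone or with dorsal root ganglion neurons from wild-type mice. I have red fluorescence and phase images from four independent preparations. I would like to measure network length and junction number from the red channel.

Your red channel is suitable for this. It becomes misleading when sensory neurons come from the Cdh5-Cre reporter animal itself, because that driver recombines in nearly all dorsal root and nodose ganglion neurons, probably in the embryo. Their axons could then resemble fine endothelial cords. Your neurons come from wild-type mice and carry neither Cre nor the reporter, so you can use a standard network analysis.

1. Code the filenames so that you make segmentation decisions without knowing the condition. Use images taken at the same time after plating and at the same exposure.
2. Select fields by a fixed rule, such as the same positions in every well. Reject only those with bubbles, torn matrix or poor focus.
3. Correct uneven illumination and subtract the background from the red images.
4. Choose a threshold on a few images drawn from both conditions, then apply it to the whole set. Remove debris with one size cutoff.
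5. Skeletonize each mask and prune tiny spurs using a fixed minimum length. Overlay some skeletons on the originals to see that they follow the cords.
6. Divide total skeleton length and junction count by the imaged area. Also divide junction count by length, which distinguishes a more branched network from one that is merely larger.
7. Average the fields within each well, and then the wells within each condition for each preparation. Your sample size is four, because wells from the same preparation are technical replicates.
8. Subtract the endothelial-only value from the coculture value for each preparation. Plot all four paired differences and report their mean with a confidence interval.

Provided that endothelial seeding density and medium were matched, a consistent increase in junctions per unit length supports your idea that adding the neurons promotes branching.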